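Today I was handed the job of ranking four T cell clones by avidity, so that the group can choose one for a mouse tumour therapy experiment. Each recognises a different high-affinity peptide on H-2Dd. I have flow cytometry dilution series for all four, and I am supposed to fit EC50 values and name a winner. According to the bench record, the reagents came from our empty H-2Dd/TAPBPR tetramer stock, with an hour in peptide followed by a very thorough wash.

Before fitting anything, I have to ask whether these curves describe the clones or the reagents. An hour is not enough for H-2Dd to give up TAPBPR, even to a good peptide. The thorough wash doesn't reassure me, because attached chaperone is retained along with the tetramer.

I should expect EC50 values inflated by something like two and a half times. Could I just divide that out? No, the estimate rests on a single peptide, and my four may have loaded to different extents. That could reverse the order of closely matched clones. I need new reagents.

First, I'll set up four tubes with peptide in tenfold molar excess over MHC monomer, plus an irrelevant-peptide tube and one with no peptide. They will sit overnight at 4 °C. This is the change that matters most, and I have no grounds for thinking that warming them or adding more peptide would do instead.

Tomorrow I'll block the open streptavidin sites for an hour at room temperature with a tenfold molar excess of biotin. Each sample then gets its own 100 kDa spin filter and about 1,000 volumes of PBS.

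Next comes SDS-PAGE. I want to see heavy chain, β2-microglobulin, streptavidin and the fluorescent protein, with TAPBPR at 45–50 kDa in the no-peptide lane alone. Wherever that band survives, I'll load longer and make sure the peptide really binds before washing and looking again. Clean preparations can stay at 4 °C for three weeks.

Then I'll repeat the titrations with irrelevant-peptide and refolded tetramers alongside. Properly exchanged H-2Dd can still have two or three times the EC50 of refolded material, so I must compare clones within one type of preparation.

Only those new curves will go into the ranking. For now, I'll tell the group that the existing data cannot settle a close contest.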